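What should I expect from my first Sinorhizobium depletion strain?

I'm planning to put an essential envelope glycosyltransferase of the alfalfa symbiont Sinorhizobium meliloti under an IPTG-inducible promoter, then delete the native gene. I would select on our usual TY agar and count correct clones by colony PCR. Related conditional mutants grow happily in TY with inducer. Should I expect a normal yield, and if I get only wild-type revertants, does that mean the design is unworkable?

You can't predict the yield from those mutants. A medium that supports an established strain does not necessarily permit its construction, and failure on one medium would not show that your strain is impossible.

The example to know is Caulobacter crescentus, where strains with engineered expression of the essential envelope enzyme OpgH can fail to be recovered on complex PYE yet be obtainable on minimal M2G. Once made, they grow in PYE, given any inducer they need. That is a brief, unquantified observation with no known cause. It isn't established in Sinorhizobium, so treat it as a risk worth a few extra plates.

1. Choose a second medium on which your parent grows reliably, such as your lab's defined Sinorhizobium medium. M2G has no proven advantage for your species, and you shouldn't assume that simply salting TY covers the risk.

2. Verify the complementing copy and induce it before removing the native gene. Keep IPTG present throughout, because a change of medium is no replacement for an essential enzyme.

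3. Set up a neutral control, such as a harmless deletion made with the same vector system.

4. Divide both constructions between the two media for outgrowth and plating. Match the inducer, selection and temperature, and give the slower medium extra time.

5. Genotype about 24 colonies per medium. Compare verified deletions, since a crowded plate may hold nothing but revertants.

6. If you recover only the control, investigate complementation and construct toxicity. If the control fails as well, fix the procedure before judging the design.

Run both media on the first attempt, as that costs much less than weeks of repeats. If TY gives correct clones at the expected frequency, stay with TY. If the second medium reproducibly gives better recovery, build there and test the finished strain in TY with IPTG for everyday use.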